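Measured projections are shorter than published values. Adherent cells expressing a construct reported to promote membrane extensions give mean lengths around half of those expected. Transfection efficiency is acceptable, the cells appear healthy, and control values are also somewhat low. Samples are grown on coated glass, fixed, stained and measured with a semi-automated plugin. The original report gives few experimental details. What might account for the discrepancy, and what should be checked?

Because the controls are also low, the likeliest explanation is a systematic difference in measurement or preparation. Compare your fold change over control with the published one. If they are similar, the construct is probably working as reported.

Check the measurement first, since it needs no new samples. Confirm the pixel size, including binning, which can produce an exact twofold error. Then trace about 30 projections by hand. Longer manual values suggest that the plugin is losing dim tips or splitting projections, which ridge filtering can help correct. Check definitions too, because excluding short projections or reporting only the longest per cell raises the mean considerably.

Next, consider shrinkage or breakage during fixation. Image the same cells in both groups with a membrane label, ideally a tagged protein, before and after fixing. If they shorten, use warm 4% formaldehyde with 0.1% glutaraldehyde and gentle washes and recheck, or measure live.

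Actin stains can also underestimate extensions with actin-poor tips, and even DiI can miss the ends of thin tubules induced by a membrane protein, which would reduce your fold change too. If yours is a tagged membrane protein, trace the same projections in both channels. If the tag runs further, measure with it, using a similarly tagged, non-tubulating surface protein as the control.

If live projections are short too, compare coatings, lower densities and 24 versus 48 hours of expression, and plot length against expression per cell, since transfection efficiency says little about surface levels.

Ask the authors for their label, their length cutoff and an example image to run through your plugin. If your measurements pass these checks and the increase is reproducible, report your own values, as absolute lengths often differ between laboratories.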